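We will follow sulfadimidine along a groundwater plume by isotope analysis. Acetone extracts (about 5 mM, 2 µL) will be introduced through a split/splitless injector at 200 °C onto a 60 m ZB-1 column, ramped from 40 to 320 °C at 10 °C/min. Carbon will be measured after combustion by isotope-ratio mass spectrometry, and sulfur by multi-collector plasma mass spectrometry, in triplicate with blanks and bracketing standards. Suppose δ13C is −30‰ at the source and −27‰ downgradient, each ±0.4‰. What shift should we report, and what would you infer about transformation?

If the reported shift proved wrong despite clean blanks and steady standards, the first suspect would be the injector. Sulfadimidine is polar and poorly volatile, and sulfonamides can break down on heating, including by losing sulfur dioxide. Reproducible breakdown could bias the surviving molecules while leaving triplicates tight.

However, 200 °C is a mild inlet temperature, about the compound's melting point, and residence there is brief. A constant bias would also cancel between two samples injected at similar concentration. To create the shift, loss would have to differ greatly between them. A bond-breaking carbon isotope effect is diluted across twelve carbons, giving a bulk enrichment factor of roughly −1 to −3‰. Producing 3‰ would then require roughly 65–95% additional loss in the downgradient injection alone. That is implausible for comparable extracts and would be conspicuous in the peak areas. The same reasoning applies to losses on the hot column. Each injection contains about 10 nmol of compound, or 120 nmol of carbon, so moderate losses still leave adequate signal.

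The other step invisible to the controls is in the aquifer, where sorption or a second source could alter the signature. Dilution does not fractionate, and sorption usually shifts carbon by well under 1‰. A second, heavier source could matter, but nothing described suggests one.

The shift to report is +3.0‰, with an uncertainty of about ±0.6‰ if the two ±0.4‰ errors are independent. At about five times its uncertainty, this is a clear enrichment in carbon-13 and supports transformation along the plume, with lighter molecules reacting preferentially. Given the dilution over twelve carbons, the transformation is probably substantial. A percentage requires a pathway-specific enrichment factor, and the sulfur data may help identify whether the sulfonamide group is the site of reaction.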